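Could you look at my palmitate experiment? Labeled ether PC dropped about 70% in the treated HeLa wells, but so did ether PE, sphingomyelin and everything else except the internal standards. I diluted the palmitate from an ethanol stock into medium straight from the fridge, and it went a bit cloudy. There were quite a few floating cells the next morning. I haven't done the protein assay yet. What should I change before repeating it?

Complex the palmitate to BSA before adding it. Everything falling together, with steady standards and floating cells, points to cell loss from palmitate toxicity. The cloudiness was probably palmitate precipitating in the cold medium, so the dose was also uncontrolled.

Run the protein assay first. If protein is also down about 70%, cell loss explains it. Meanwhile, check labeled ether PC relative to total PC or sphingomyelin in your existing data.

For the repeat:

- Warm 10% fatty acid-free BSA to 37°C. Dissolve palmitate at 100 mM in ethanol at about 60°C, then stir it into the BSA to give 5 mM, roughly a 3:1 molar ratio.
- Mix at 37°C for 30 to 60 minutes, then dilute into warm medium. Remake it if it stays cloudy.
- Try 25, 50 and 100 µM on cells at about 70% confluence, and use the highest dose that keeps viability above 90%.
- Match BSA and ethanol in all wells, keeping ethanol at or below about 0.2%, including any from the label.
- Wash off floaters before extraction and normalize to protein.

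If cells still die, shorten the exposure to 4 to 6 hours. Adding equimolar oleate also protects well, but needs its own oleate-only control.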